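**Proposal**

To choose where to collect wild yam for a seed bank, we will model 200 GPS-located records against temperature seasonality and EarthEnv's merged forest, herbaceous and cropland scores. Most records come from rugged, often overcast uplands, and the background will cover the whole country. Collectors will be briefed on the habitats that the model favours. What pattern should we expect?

**Review**

Location error would be the usual objection, but GPS coordinates are ample for these pixels.

My concern is that records and background may differ in how well they were measured. When measurement quality enters a score, such differences masquerade as biology. Estimates of neural propagation from calcium imaging, for instance, come out too low in animals with few recorded neurons.

Your scores combine cover with agreement among source maps, which is often poorer in cloudy mountains. I suspect that suitability will decline with all three classes, and that collectors will be sent to edges without good grounds.

Please add a map of each pixel's top class score, counting all land classes but not open water. Compare it with suitability, and compare records with background. If the best sites have low top scores, describe their cover as uncertain, and inspect independent, finer imagery before briefing anyone on habitat.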